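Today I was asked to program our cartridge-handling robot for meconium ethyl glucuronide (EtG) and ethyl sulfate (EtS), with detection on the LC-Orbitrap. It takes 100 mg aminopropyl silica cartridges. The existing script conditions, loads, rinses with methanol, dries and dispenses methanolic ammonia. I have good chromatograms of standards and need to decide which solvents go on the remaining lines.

That script would elute meconium interferences too, and high resolution cannot undo ion suppression. I need ammonia in acetonitrile, which moves EtS while EtG and matrix stay put. I will program 1 mL deliveries, starting with 5:95 ammonium hydroxide (25% stock)/acetonitrile into vial one. Next, 1% formic acid in methanol carries interferences to waste without dislodging EtG. After a methanol rinse and drying, 3% formic acid in methanol sends EtG into vial two, for separate evaporation. I will verify the split on our robot by collecting every delivery from spiked meconium.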